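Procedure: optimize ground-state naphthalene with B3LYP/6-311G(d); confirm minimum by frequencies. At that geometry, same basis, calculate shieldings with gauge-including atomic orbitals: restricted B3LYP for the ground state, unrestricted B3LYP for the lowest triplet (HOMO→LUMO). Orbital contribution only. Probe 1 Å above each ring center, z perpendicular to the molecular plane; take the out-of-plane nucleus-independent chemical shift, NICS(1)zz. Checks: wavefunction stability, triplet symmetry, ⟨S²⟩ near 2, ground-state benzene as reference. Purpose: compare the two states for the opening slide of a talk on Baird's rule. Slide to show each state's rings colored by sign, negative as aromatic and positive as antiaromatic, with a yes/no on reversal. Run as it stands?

NICS(1)zz registers the induced magnetic field at your probe, with the shielding's sign reversed, so the question is whether anything besides the π ring current could decide that sign. Local σ contributions are much reduced at 1 Å, and I would expect a few ppm against π contributions of tens. The neighboring ring also contributes, but the two rings are equivalent by symmetry and share a ten-electron perimeter circuit. Coloring both therefore represents the overall response fairly.

In the triplet, the unpaired spins could produce a large shift unrelated to aromaticity, but taking only the orbital contribution excludes it. Converging to the wrong state would matter more. Naphthalene's HOMO and LUMO are nondegenerate, however, so this triplet is reasonably described by one determinant, and your symmetry, stability and ⟨S²⟩ checks cover the likely failures.

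Could a real reversal be hidden by using the ground-state geometry? Relaxation would change the bond lengths and the magnitude, but the paratropic response arises from the changed orbital occupation, which opens low-energy transitions that a perpendicular field can drive. Those are already present in the vertical triplet, and a shared geometry isolates that electronic effect.

Small orbital gaps do make paratropic values sensitive to the functional, which would matter if you were ranking magnitudes. You need only signs, and I expect a clearly negative ground state and a clearly positive triplet, well beyond likely basis or functional errors. Gauge-including orbitals deal with origin dependence, and benzene will expose a mistaken sign or axis convention.

Yes, run it as it stands. The calculation is adequate for the colored rings and the yes/no on reversal.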